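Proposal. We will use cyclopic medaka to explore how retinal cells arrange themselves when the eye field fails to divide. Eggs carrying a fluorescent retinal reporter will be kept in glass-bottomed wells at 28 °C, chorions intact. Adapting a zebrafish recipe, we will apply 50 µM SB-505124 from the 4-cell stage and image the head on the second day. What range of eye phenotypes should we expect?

Review. The drug is only a means of preparing specimens here, which makes it easy to overlook that its timing was worked out in another animal. A treatment that reshapes one species at a given stage can destroy another at that same stage. Any forecast about a late-forming organ first depends on the embryo getting that far.

Your exposure begins in cleavage, long before there is a retina, and medaka given SB-505124 before the blastula stage disintegrate. I would therefore expect lost embryos in place of a series of fused eyes, and you might wrongly abandon medaka as a model. Why this happens is unknown, and the evidence comes from a single strain.

Let the eggs develop untreated to stages 10–11, usually 6–8 hours after fertilization, and confirm that each is a blastula. Add just 7.5 µM before gastrulation and leave it in, with solvent-treated siblings for comparison. Cyclopia should then be common, though not universal, and accompanied by somite loss and severe nervous system defects. If your reporter line survives but shows only mild changes, adjust the concentration and continue to dose at the blastula stage.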